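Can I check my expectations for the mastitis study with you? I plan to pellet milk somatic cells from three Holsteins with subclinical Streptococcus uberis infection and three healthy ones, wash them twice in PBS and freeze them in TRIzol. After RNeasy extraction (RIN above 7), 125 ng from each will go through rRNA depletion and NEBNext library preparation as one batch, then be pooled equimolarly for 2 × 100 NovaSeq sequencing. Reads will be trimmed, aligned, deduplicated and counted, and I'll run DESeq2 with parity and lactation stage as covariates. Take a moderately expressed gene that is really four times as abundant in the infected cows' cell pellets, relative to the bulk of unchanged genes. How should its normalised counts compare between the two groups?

The transcript starts inside the pelleted cells. Some cells will have been left in the cream or washes, and infected milk will probably contribute more neutrophils, but the fourfold difference is defined in the pellets themselves. Cell composition therefore affects its biological explanation without altering the expected measurement. TRIzol then inactivates RNases, and extraction leaves behind some RNA, particularly small species, with little reason to lose this mRNA preferentially in one group when all RINs exceed 7.

Library preparation could distort its share, since molecules are lost during rRNA depletion, reverse transcription, ligation and cleanup, and PCR favours some sequences. These biases depend mainly on sequence and length, so for the same gene processed in one batch from equal inputs, they largely cancel between cows. Hiding the effect would require fourfold poorer relative recovery specifically in infected samples, which nothing here suggests.

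After sequencing and alignment, deduplication without molecular identifiers could discard independent fragments that happen to share coordinates, compressing the higher count. With paired reads, however, both ends must coincide. A moderately expressed transcript offers far more possible fragments than are sampled, so this loss should be small.

Finally, abundant inflammatory transcripts could take a larger share of the infected libraries, leaving fewer reads for everything else. DESeq2's median-of-ratios size factors correct for this, along with differences in depth and residual rRNA, because they are anchored to the bulk of unchanged genes. Parity and lactation stage enter the fitted model and do not alter the normalised counts.

The gene's normalised counts should therefore average about four times as high in the infected cows, for example about 2,000 against 500, with scatter among individual animals. That corresponds to an unshrunken log2 fold change near +2.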